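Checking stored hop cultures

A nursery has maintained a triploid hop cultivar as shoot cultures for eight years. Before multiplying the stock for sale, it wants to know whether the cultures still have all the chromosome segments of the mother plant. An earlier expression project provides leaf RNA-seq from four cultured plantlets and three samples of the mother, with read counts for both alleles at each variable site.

Assess each plantlet against the mother individually. Cultured stock may contain several cell lineages, so accepting only unanimous changes could pass a stock in which most plants carry a deletion.

Use sites heterozygous in every maternal sample, with depth above 10 and more than five reads per allele. Map each plantlet's allele losses, looking for runs across neighboring genes that exceed the background among maternal samples. Restore cluster-filtered SNPs and check whether surviving heterozygous sites move from thirds toward 1/2. Accept partial losses too: when a proportion f of cells lacks one copy, its unique alleles fall to roughly (1−f)/(3−f).

Follow up every convincing run, even if only one plantlet shows it. Sequence two sites in genomic DNA to exclude allele-specific expression, and confirm copy number by digital PCR. Then test dozens of plantlets, several organs each, beside maternal controls. This survey reveals how much stock is affected and whether plants are chimeric.

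Reserve unanimity for point markers. Even a clean scan leaves unexpressed and homozygous regions unchecked.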